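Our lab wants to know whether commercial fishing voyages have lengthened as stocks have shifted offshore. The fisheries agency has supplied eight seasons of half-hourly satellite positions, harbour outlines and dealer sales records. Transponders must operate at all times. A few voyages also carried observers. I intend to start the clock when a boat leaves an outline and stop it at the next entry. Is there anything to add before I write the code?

Yes, add a search for harbour visits made while the transponder was silent. Despite the rules, something like one voyage in eight can lack a harbour position at its start or finish. Your clock would run through an unseen visit, so changes in reporting could masquerade as longer voyages. Marking those records as suspect still gives you no correct durations.

After discarding impossible positions, tabulate the silences near harbours. For each, add the distances to the harbour from the fixes on either side, divide by transit speed, and subtract that from the silence. If the boat was heading in, returns heading out, and has enough time left to stop, split the voyage. Calibrate distance, speed and gap limits harbour by harbour on known voyages.

Confirm each visit against dealer records by boat, date and fishing area, rejecting harbours it could not have reached. Put arrival at the last fix plus travel time to the dock, and departure at the next fix minus travel time from it.

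Finally, compare with observer times, allowing two reporting intervals, and examine unusually long voyages.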